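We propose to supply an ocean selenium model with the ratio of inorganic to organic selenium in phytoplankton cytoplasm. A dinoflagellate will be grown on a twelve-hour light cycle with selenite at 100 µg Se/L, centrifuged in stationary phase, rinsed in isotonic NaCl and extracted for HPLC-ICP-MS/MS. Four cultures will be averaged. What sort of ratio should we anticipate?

Your parameter describes an interior, but your sample is an entire pellet. Whatever sediments with a particle tends to be booked as its contents, since extraction erases the distinction. Vesicles harvested from infected cultures acquire apparent RNA cargo this way, from virus that merely came down beside them.

The extra cargo in your case is selenite adhering to the algae. I would anticipate a ratio that is too high in all four cultures, by an amount that averaging cannot reveal. The model would then assign cells too much unconverted selenium.

Isotonic NaCl is insufficient to clear bound selenite. Including phosphate lowers it further while leaving the organic species mostly unchanged. Please specify three cold centrifugal washes, each containing 25 mM sodium phosphate in 0.6 M NaCl and 2.4 mM NaHCO₃, pH 7.5. Validate on cell extracts, because a clean rinse can conceal a coated cell, and require selenite to settle across washes without organic losses.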